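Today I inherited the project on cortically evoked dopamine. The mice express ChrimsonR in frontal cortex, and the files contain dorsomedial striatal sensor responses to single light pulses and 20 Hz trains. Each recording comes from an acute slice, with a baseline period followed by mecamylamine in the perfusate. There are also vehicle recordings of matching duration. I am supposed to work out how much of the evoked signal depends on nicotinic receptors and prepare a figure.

My first thought is whether the drug had a fair chance to act. In awake mice, intraperitoneal mecamylamine can leave dopamine evoked from cortical terminals untouched, even at a dose that strongly reduces sensory responses. With that kind of data, I would ask for infusion through an optofluid cannula before concluding anything about nicotinic dependence.

These are slices, though, and the antagonist was in the solution flowing over them. It was already applied directly to the recorded tissue, with no peripheral effects to cap the dose. The concern about systemic delivery does not apply, and the ordinary wash-in analysis is appropriate.

I will measure peaks during baseline and after the drug has equilibrated, keeping both periods on the same scale. For each stimulus pattern, I will calculate 100 × drug peak / baseline peak, then do the same over matching times in the vehicle recordings to account for rundown. The figure will show example traces beside the drug and vehicle percentages, with slices grouped by mouse for the statistics.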